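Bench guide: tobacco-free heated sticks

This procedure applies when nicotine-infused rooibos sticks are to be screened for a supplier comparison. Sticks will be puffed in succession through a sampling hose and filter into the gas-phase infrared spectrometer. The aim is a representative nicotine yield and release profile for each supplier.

Most operators would discard a few conditioning sticks. With IQOS, that sacrifices the promptest readings, as nicotine increasingly trails the other gases thereafter. My own view is that it deposits and later re-evaporates.

1. Starting clean, log nicotine lag and complete peak area for ten sticks, since rooibos might behave differently.
2. Clean, replace the filter and run another to test recovery.
3. If both hold steady, keep everything, as nothing needs excluding.
4. Otherwise, try three sticks per clean hose and filter to limit build-up, and rank suppliers once direct pad collection confirms those yields.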